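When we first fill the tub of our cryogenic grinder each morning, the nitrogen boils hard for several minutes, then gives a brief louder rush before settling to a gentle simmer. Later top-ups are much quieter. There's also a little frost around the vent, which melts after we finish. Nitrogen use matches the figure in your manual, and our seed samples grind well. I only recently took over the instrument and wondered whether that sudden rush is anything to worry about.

That rush is normal and nothing to worry about. When you first fill the tub, the metal is so much warmer than the nitrogen that a blanket of vapour forms between them and slows the cooling. This is the Leidenfrost effect. Once the metal is cold enough, the blanket collapses and liquid touches the surface directly, giving a short burst of harder boiling before everything settles. Top-ups are quieter because the tub is already cold.

The frost is just room moisture freezing where cold gas leaves the vent. With normal nitrogen consumption and well ground seeds, there is no reason to change your routine.

You can use the rush as a handy sign that the tub is nearly down to temperature. Wait for it to pass, top up to the working level, and then give your samples their usual precooling time. Pour the first fill slowly and keep your face shield and gloves on until it settles, as it can spit. Keep the vent clear and the room ventilated, and leave the lid open once the nitrogen has gone so that the tub dries before morning.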